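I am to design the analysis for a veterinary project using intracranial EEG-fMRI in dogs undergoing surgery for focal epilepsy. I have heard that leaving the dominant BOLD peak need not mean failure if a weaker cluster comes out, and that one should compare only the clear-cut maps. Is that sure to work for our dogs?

No, I can't count on it. The pattern is known retrospectively in adult humans at 3 T, and even there labs disagree. It does give me reason to avoid lumping all spared peaks together. I'll retain confident maps, contrast those whose peak is excised with those where no significant cluster is, and leave intermediate cases indeterminate. To check it in dogs, I'll list seizure outcomes for weaker-cluster removals beside complete misses, entering each animal once with its resection size. Owners will get no map-based prognosis until our own cases justify one.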